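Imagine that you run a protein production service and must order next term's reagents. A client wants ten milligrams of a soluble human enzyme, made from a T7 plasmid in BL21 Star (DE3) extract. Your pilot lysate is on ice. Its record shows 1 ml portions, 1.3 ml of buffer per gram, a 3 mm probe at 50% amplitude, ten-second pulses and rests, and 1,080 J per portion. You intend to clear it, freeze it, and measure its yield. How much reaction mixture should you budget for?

The volume is ten milligrams divided by the soluble yield per milliliter, plus an allowance for purification losses. But your plan would probably put a needlessly low yield into that calculation, and you would buy too much.

Look at the energy per volume. You delivered 1,080 joules per milliliter, where this setup wants about 540. People freeze BL21 Star extract straight away because that works after optimal lysis. After a double dose, activity drops, and a warm incubation, which we call run-off, wins some of it back.

So here is what you do today. Add DTT to 3 mM and spin for ten minutes at 12,000 × g and 4°C. Freeze a little supernatant as a control. Give the rest an hour at 37°C, spin it the same way again, and flash-freeze the liquid in aliquots. Had you stopped at 540, you could have frozen it all after the first spin. Had you no record, you would try half each way.

Can you budget now? For this batch, yes, once you assay it. For a whole term, find the best preparation first. Take half, one, and two times the expected optimal energy. Combine each with run-off or none, and with exponential or stationary harvest. You need all twelve combinations, because testing the incubation at just one energy hides the reversal. Run each in triplicate at 30°C for twenty hours, and measure the client's enzyme in the soluble fraction. GFP could point you to the wrong winner.

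Then take the ratio of incubated to unincubated yield for every pair, looking for values above one at the top dose. Use ANOVA to test the interaction of energy with run-off. Please don't borrow a correction factor, because the evidence is too slim to supply one. Optimal energy without incubation will usually win, but remake your winner independently, and base the order on that yield.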